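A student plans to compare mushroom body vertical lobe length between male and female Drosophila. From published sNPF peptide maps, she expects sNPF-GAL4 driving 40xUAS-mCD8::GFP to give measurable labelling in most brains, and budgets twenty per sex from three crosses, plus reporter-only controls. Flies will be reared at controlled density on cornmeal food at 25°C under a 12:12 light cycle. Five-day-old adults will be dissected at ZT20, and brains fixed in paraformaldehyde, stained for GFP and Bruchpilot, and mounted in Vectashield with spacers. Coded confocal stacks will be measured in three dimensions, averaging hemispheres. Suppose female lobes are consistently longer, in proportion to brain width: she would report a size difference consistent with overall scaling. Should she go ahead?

Her sample budget assumes that a peptide map predicts a driver's pattern, so I'll start there. Peptide staining can depend on transport and release, while GAL4 depends on the regulatory sequence captured. Here, though, sNPF is made by large numbers of Kenyon cells, including those forming the alpha lobe, and membrane GFP should fill their axons. She needs to see a thick bundle, which tolerates some unlabelled cells. Bruchpilot also outlines the lobes independently if the driver proves patchy.

Could dissection at ZT20 weaken the label? Peptide levels might vary through the day, but GAL4-driven mCD8::GFP persists for many hours and is then amplified by antibody staining. Daily remodelling of fine terminals is also unlikely to shift the length of a whole lobe much, and both sexes are collected at the same time.

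The strong reporter raises the possibilities of leaky expression and membrane overload. Reporter-only controls address the leak. They cannot exclude overload, but gross malformation would be visible in the Bruchpilot channel, and nothing given suggests a sex-specific effect. The driver may label alpha much better than the neighbouring alpha-prime lobe, yet that still provides a consistent structure to compare.

I also wonder about distortion, since fixation and mounting alter dimensions. Spacers limit flattening, three-dimensional measurement handles tilt, and any uniform shrinkage should affect lobe length and brain width alike. Controlled density limits size variation caused by larval crowding.

Finally, females are generally larger, so longer lobes alone would not demonstrate a specialised sex difference. Her proposed wording respects that, claiming only consistency with overall scaling.

I think she should go ahead as planned. I am fairly confident that most brains will be measurable and that her interpretation would fit the supposed result, although a small departure from proportionality could go undetected.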